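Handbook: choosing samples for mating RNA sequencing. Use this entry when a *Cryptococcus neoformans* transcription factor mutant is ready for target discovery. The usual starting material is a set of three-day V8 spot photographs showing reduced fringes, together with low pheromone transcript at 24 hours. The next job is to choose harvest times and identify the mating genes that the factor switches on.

A single 24-hour harvest could label repressed genes as activated targets. Without a repressor, a cross can filament by about 8 hours, then show low pheromone transcript and a weak fringe later. Establish direction before ordering libraries.

1. Dilute equal-partner mixtures to matched counts and tilt them across thin V8 films on slides. Cells should lie apart while wild type still filaments, because dense spots can mislead.
2. Keep slides moist at 26°C in the same light, so timing is comparable.
3. Inspect near 8–9 hours, while wild type is nearly bare, to catch a head start. Repeat at 18 and 44 hours.
4. Count filaments per microcolony in similarly sparse interior fields, since edges can lose an early advantage. Sooner and more indicates repression, while later and fewer supports activation.
5. Measure pheromone transcript at 0, 3, 6, 9, 12 and 24 hours, then choose harvests covering both strains' rise, since their peaks may differ.
6. Confirm that overexpression shifts filamentation the other way, because evidence for the reversal is limited and inconsistent across labs.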